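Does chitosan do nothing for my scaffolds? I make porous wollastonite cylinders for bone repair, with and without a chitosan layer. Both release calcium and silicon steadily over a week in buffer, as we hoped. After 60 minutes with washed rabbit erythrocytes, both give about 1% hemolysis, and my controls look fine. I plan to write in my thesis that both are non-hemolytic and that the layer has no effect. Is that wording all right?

Your cylinders release ions for a week, but your cells met them for only 60 minutes. With ceramics that keep changing the medium, an early tie can turn into severe lysis for one formulation and very little for another. For now, your data support a statement about the first hour only.

Repeat the assay at 37 °C with independent triplicates for 1 hour and 24 hours, keeping mass, volume and buffer fixed. Incubate a saline negative, a water-lysed positive and cell-free cylinders alongside each set, since cells weaken and ceramics shed overnight. Centrifuge, transfer the supernatant, and centrifuge again. Use A541 − A700, subtract the corresponding cell-free value, and calculate 100 × (sample − negative)/(positive − negative) within each time.

Put both percentages in the thesis, and let the 24-hour one decide whether chitosan matters. If it seems protective, soak cylinders in dilute lysate for a day to check that they aren't simply removing hemoglobin. Delayed lysis is sparsely documented, so you may find none, and finding it wouldn't by itself show that an implant is harmful.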